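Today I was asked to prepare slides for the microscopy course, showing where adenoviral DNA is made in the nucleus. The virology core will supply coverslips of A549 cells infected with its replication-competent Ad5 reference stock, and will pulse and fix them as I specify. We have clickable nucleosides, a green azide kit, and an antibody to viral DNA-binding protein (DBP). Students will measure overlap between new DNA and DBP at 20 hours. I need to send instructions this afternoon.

Most people would reach for ethynyl-deoxycytidine (EdC) and copper-catalyzed azide staining, and that is my first thought too. Is there a reason to avoid it here? It fails to label adenoviral DNA usefully in HEK293 and HER911, the complementing lines used for E1-deleted vectors, even while replication proceeds. In those cells I would need vinyl-deoxyuridine and an intercalating acridine orange–tetrazine. These coverslips carry A549 cells, where EdC works, and the virus replicates without complementation. I will use the kit we have.

I will ask the core for 2.5 µM EdC from 16 to 20 hours, followed by 15 minutes in 3% paraformaldehyde. After quenching and permeabilizing, I will immunostain DBP in far-red and run the azide reaction according to the kit instructions.

One infected coverslip without EdC will establish staining background. An uninfected coverslip with EdC will show students what cellular DNA synthesis looks like, so they do not call every green nucleus infected. Before class, I will check on one slide that the green compartments coincide with DBP.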